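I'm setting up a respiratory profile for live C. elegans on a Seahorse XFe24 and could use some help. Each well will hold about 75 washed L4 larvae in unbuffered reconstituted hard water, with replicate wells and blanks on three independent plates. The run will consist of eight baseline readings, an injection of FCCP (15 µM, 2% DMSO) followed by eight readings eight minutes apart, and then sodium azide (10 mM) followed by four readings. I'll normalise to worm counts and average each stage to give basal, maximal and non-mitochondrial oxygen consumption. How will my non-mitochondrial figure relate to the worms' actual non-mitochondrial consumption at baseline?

Your last stage represents baseline non-mitochondrial consumption only if azide fully blocks cytochrome oxidase, and by then your worms will have spent about an hour in FCCP. That order is routine with rotenone and antimycin in cells, but azide behaves differently. It is a reversible inhibitor and a weak acid, whose accumulation and potency depend on pH gradients and the energetic state of the mitochondria, and it inhibits uncoupled respiration less effectively. A little escape matters: if uncoupled respiration is roughly twice basal, leaving 10% of it adds 20% of basal, which could rival the quantity you want.

Timing adds to this. Azide acts fairly quickly, but if the first reading is still falling from the FCCP peak, averaging all four raises the figure further. Using only the plateau fixes that part, but does not fix weakened inhibition.

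I would expect your figure to overestimate true baseline non-mitochondrial consumption, so subtracting it will understate basal and maximal mitochondrial respiration. Give azide and FCCP to separate wells on each plate, each straight after baseline, and use the settled azide readings, checking that a higher dose lowers them no further. Keeping a few FCCP-then-azide wells will show the size of the bias, which your current design cannot reveal.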